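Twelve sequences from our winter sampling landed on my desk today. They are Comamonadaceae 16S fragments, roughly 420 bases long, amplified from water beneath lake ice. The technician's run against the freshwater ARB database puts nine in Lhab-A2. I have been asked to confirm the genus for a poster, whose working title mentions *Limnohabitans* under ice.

I must realign the references themselves, gaps removed, in one MAFFT run with our fragments. Keeping the stored alignment would preserve any small errors, enough to confuse genera this close. Indeed, Lhab-A2 seems to harbour *Polaromonas* relatives as well as real *Limnohabitans*. My input therefore needs the tribe's full spread and long sequences from cultures of both genera and all their neighbours. I'll compare full-length trees with trees restricted to our 420 bases. Unless placement holds in both and available probe signatures fit, the poster will say Comamonadaceae (Lhab-A2).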